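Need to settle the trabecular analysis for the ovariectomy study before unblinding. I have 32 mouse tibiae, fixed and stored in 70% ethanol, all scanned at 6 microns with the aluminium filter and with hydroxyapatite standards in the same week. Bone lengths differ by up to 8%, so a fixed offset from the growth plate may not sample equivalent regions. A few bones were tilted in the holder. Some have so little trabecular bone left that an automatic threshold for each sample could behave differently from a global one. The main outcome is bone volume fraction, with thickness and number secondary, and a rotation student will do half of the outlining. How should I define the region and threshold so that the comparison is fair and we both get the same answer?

Realign every bone, scale the region to tibial length, and use one global threshold in calibrated mineral density for all 32.

Rotate each dataset to the long axis of the proximal shaft, resampling once with the same interpolation. Define a reference slice, such as the last one showing growth plate cartilage as you move distally. Start about 2% of bone length below it and extend for 8%, which for an 18 mm tibia gives a 0.36 mm offset and a 1.44 mm region, or 240 slices. Check on several bones that this clears the primary spongiosa while still capturing trabeculae in the emptiest. Outline a fixed distance inside the cortex, around 50 µm, preferably with a script plus manual correction. Otherwise, draw every 10 to 20 slices and interpolate.

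Individual automatic thresholds become unreliable when there is little bone, which could bias the group difference. Instead, apply the same light Gaussian filter throughout (sigma 0.8, support 1), run Otsu on six to eight bones with reasonable trabecular content, and fix the median as your threshold. Something around 350 to 500 mg HA/cm³ would be unsurprising. Compare the segmentation with the greyscale images in both dense and sparse bones, and plan a rerun at 10% above and below to show whether the conclusion holds.

For agreement, have one person set all alignments and reference slices. Train together on three bones, then independently outline the same eight. Aim for an absolute-agreement ICC above 0.9 for bone volume fraction, and plot the differences to catch a consistent offset. Have whoever holds the code balance the groups between you, so that operator cannot masquerade as treatment.

Keep nearly empty bones in the primary analysis, since low values are real results. Use direct 3D thickness and number, flagging values that rest on just a few struts. Date the protocol and exclusion rules, and save the masks before unblinding.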